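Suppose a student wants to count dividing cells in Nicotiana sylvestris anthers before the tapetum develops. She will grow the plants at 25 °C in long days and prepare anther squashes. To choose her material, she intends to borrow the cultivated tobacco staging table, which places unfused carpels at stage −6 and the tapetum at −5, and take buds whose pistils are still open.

What is she assuming, and is it safe?

She assumes that the pistil reveals the anther's stage. That fails in Xanthi tobacco at 23 °C on 9-hour days, where an inner tapetum develops before the carpels unite. It may or may not fail in her species, and squashing destroys the layers that would tell her.

Could she use pistil length instead?

Length can put buds in order, provided sectioned stages follow the same sequence. Its ability to mark the start of the tapetum is unproven. In short-day Xanthi, pistils hover near 0.6 mm around that event.

What should she do before collecting?

She should section around ten buds from several plants, including several with tips about to meet. Pistils of roughly 0.5–1.5 mm are a starting range, to be adjusted to span closure in her species. Each bud gets independent scores for fusion, inner tapetum and outer tapetum. If no tapetum precedes fusion, she can keep her shortcut. If any open bud has the inner layer, she should section an anther from every bud before squashing the others.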